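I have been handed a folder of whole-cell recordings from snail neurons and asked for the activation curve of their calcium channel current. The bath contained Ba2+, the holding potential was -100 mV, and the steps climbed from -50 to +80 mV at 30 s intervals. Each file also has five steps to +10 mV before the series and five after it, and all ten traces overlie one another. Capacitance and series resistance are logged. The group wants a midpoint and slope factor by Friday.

My first question is whether a late sweep can fairly be compared with an early one. Ba2+ currents occasionally get smaller with each pulse, and this has been reported in snail neurons. In Trichoplax CaV2 it persists through minute-long rests, and the remedy is to precede every test step with 50 ms at -200 mV. A loss like that would depress the upper end of a climbing series and probably give me too negative a midpoint.

Here, though, the ten responses at +10 mV superimpose, including those taken after the series. The current was stable over the whole measurement. A prepulse would have nothing to fix and could cost seals, so I have no reason to request new recordings. I will do the ordinary analysis.

1. I will check leak and series resistance against our usual limits. I will also look for delayed or abrupt current onset, since neurons with processes can be poorly clamped.
2. I will subtract the leak and take the inward peak from each sweep once the capacitive transient has settled.
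3. I will plot those peaks against voltage, dividing by capacitance when I average across neurons.
4. I will extend the linear stretch on the positive side of each curve to zero current, which gives me an apparent reversal potential, Erev.
5. I will compute G = I/(V - Erev), skipping the noisy points nearest reversal.
6. I will fit G = Gmax/(1 + exp((V50 - V)/k)) for each neuron, taking V50 as the midpoint and k as the slope factor, and look over the fits.
7. I will send the group the means, standard deviations and number of neurons, together with the bath composition, because the charge carrier and its concentration affect the midpoint.

I will put one overlay of the repeated steps beside the curve so that the group can see the stability too.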